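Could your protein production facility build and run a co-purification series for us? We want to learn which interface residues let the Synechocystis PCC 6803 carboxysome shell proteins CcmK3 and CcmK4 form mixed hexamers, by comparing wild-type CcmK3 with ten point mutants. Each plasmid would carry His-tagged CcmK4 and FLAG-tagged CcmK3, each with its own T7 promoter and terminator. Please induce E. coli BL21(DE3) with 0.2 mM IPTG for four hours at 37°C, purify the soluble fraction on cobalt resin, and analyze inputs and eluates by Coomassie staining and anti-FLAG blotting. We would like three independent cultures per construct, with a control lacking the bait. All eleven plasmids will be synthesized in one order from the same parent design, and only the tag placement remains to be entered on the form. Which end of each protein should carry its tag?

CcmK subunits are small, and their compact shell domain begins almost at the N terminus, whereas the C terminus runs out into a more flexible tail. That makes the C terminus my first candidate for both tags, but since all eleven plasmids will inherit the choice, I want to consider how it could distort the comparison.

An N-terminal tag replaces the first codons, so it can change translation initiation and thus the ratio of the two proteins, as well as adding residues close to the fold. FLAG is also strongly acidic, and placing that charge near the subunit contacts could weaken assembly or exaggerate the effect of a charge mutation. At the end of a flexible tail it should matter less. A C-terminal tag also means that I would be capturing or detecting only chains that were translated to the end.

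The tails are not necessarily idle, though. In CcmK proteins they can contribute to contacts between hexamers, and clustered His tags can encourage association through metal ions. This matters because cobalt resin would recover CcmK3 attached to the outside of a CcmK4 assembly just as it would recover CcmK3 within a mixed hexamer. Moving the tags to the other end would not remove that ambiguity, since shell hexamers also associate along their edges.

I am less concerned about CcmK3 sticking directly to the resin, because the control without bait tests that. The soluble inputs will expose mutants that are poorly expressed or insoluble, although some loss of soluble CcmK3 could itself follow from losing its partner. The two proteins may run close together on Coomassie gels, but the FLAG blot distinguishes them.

What happens to the series if my preferred ends give only a weak wild-type signal? We would have almost no range in which to distinguish a mild interface defect from a severe one, and all eleven plasmids would need remaking. Nothing described so far excludes that. An exposed tail can be cleaved along with its His tag, and tags gathered at the same end could interfere with mixing. The fold makes both C termini plausible, but it does not show that they are best for this pair.

There are only four arrangements, so I would compare them with wild-type proteins before ordering any mutant. That includes both opposite-end designs, such as N-terminal His on CcmK4 with C-terminal FLAG on CcmK3. We would co-express each under your conditions and look for good recovery of CcmK4 as a single band, together with strong, bait-dependent FLAG signal. Size exclusion on the best eluate would show whether CcmK3 travels at hexamer size, addressing the worry about contacts between hexamers. That construct then becomes the parent for your ten mutants.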